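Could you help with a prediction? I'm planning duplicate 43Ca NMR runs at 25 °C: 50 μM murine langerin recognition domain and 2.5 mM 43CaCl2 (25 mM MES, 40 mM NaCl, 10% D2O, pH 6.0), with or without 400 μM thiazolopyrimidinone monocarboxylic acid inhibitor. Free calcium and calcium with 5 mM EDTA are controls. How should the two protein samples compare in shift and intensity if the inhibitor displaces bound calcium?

The 43Ca signal reports on calcium exchanging between solution and protein. With one site per domain, at most 2% is bound, which might seem too little to see. However, 43Ca is quadrupolar and relaxes far faster on a slowly tumbling protein. Given reasonably fast exchange, as expected for a weak lectin site, that small fraction can appreciably broaden the whole line, lower its height and slightly shift it.

The inhibitor could also bind calcium through its carboxylate. For a rough association constant of 1 to 30 per molar, 400 μM inhibitor would complex about 1% of the calcium or less. This would barely change protein occupancy, and such a small, rapidly tumbling complex would cause little broadening. Substantial interference would require much stronger chelation than is likely for a monocarboxylate. Even complete 1:1 binding would leave 2.1 mM calcium available, so the inhibitor could not strip the protein as excess EDTA would.

If the inhibitor displaces calcium, its sample should therefore give a narrower, taller peak than protein alone, with the shift moving towards that of free calcium. Complete displacement would approximately restore the free-calcium spectrum, while partial displacement would give an intermediate one. Height and linewidth should be more informative than the small shift or the integrated area, and the EDTA control should give a distinctly shifted, broader signal. Without displacement, the two protein spectra should look essentially alike, both broadened relative to free calcium.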